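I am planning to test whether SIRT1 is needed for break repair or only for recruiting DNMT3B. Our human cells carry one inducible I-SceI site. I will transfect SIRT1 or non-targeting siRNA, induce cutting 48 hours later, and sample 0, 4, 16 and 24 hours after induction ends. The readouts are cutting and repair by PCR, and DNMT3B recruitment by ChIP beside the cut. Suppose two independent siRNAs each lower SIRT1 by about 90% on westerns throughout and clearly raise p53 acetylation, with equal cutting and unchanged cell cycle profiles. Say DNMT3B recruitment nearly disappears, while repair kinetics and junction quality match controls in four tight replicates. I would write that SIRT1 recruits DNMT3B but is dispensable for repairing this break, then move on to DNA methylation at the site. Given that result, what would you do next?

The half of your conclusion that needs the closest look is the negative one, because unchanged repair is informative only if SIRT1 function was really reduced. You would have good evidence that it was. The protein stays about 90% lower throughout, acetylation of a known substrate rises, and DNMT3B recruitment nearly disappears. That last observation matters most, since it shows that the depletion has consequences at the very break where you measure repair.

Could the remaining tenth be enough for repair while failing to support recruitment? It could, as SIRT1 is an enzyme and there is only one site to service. So how much SIRT1 still reaches that site? None of your measurements says. The western and p53 acetylation average over the whole cell, and a protein that gathers at a break could reach a useful local level from a much smaller pool. Even the DNMT3B loss shows only that there is too little for recruitment, which may be the more demanding job. Both siRNAs and all four replicates share this limitation.

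I would next perform ChIP for SIRT1 and its substrate mark H4K16ac beside the cut, before induction and at 0, 4, 16 and 24 hours, comparing knockdown with non-targeting cells. Include IgG to define background, and normalize the mark to total histone. The whole course matters because depletion might merely delay arrival. Occupancy near background with persistently high acetylation would support your reading. If SIRT1 still arrives and acetylation falls, you will need a knockout or degron, checked in the same way.

For now, write that DNMT3B recruitment depends on SIRT1 and that repair was unchanged at the depletion achieved. Whether repair requires SIRT1 remains unresolved.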